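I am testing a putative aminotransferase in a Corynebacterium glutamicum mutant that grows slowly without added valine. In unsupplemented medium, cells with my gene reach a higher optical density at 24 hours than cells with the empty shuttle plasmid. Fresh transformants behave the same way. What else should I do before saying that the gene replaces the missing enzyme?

Final density reflects growth minus lysis, and an empty plasmid can promote lysis. In E. coli GR536, pBAD30 does so through prophage ϕ80, and disrupting its cloning site mimics rescue. That may not apply to your organism, so test your control.

Grow plasmid-free, empty-vector, inactive-enzyme and candidate cultures with and without valine. Read density every six minutes, inspect linear plots for early dips, and spot supernatants from those times on a phage-sensitive lawn. If only empty vector falters, replace it. Your gene must outperform a healthy inactive-enzyme control specifically without valine.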